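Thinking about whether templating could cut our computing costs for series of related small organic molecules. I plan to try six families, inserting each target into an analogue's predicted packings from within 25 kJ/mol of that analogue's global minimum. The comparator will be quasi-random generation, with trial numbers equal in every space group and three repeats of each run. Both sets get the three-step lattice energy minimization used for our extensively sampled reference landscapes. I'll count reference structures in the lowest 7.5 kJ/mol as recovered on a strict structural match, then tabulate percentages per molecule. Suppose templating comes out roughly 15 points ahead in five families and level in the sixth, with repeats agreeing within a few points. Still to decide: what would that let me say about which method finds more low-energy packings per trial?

Let's start with what moves the score. It rises when a trial minimizes into a low-energy reference structure that we have not already found. Duplicates add nothing, and strict matching keeps near misses out. Both methods use the reference minimization, so neither benefits from a different energy surface. If analogue packings carried no useful information, we would expect templating to do about as well as quasi-random generation, or worse.

Could something else produce the lead? Templating could win simply by having more attempts in productive space groups. I take your equal trial numbers to mean that the two methods are matched within each group, counting every overlay and failed minimization as a trial, which removes that explanation. If you meant only that the quasi-random trials are spread evenly, we would need to match the allocations first.

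We might also wonder whether the reference favours one method. Any finite search can miss structures, but these landscapes are extensively sampled, so omissions in the lowest 7.5 kJ/mol should be few. If the references came from quasi-random searches, omissions would tend to deny templating credit for new finds. They are unlikely to manufacture a 15-point lead in five families, and that lead is also well beyond the variation between repeats.

So we could say that, at the tested budget, templating recovers more distinct low-energy packings per trial in five of the six families and performs comparably in the sixth. We should give the trial counts alongside the percentages, because the gap will change as either search approaches saturation. The claim applies to related molecules like these, with an analogue landscape already available. To turn it into a computing saving, we would also count minimization time and spread the cost of that first landscape across the series.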